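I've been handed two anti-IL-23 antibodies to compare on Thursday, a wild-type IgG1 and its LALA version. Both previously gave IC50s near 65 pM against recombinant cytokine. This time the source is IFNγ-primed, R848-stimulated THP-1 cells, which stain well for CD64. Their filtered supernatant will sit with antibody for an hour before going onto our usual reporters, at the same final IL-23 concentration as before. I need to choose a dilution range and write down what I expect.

Do I need extra headroom for the LALA? I would if the THP-1 cells were secreting next to the reporters. Cytokine released continuously at close range appears harder to neutralize, so I'd allow roughly ten times the soluble IC50 for a silenced antibody. I'd leave the wild type near baseline, because holding on to CD64 seems to make up the loss.

But my plate only gets filtered supernatant. The producers and their CD64 stay behind, no new IL-23 arrives, and both antibodies get an hour's head start on a fixed pool. This is an ordinary soluble assay, so I'll predict about 65 pM for each.

Ten threefold dilutions from 6.5 nM will take me down to about 0.3 pM, which brackets that nicely. I'll include supernatant without antibody for the full signal, and medium with matching stimulants for background. Then I'll fit four-parameter curves, make sure I have both plateaus, and average the log IC50s over repeat runs. If the two disagree badly, I'll look first at stock concentration and antibody quality.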